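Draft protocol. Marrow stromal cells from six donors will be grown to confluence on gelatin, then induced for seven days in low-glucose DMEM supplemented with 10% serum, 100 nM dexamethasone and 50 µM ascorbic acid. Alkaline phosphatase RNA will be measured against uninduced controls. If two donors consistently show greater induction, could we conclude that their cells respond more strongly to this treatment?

Comments. Comparisons under a strong stimulus can mislead, because a culture pushed beyond its optimum may look unresponsive. In osteogenic media, the usual suspect is 10 mM β-glycerophosphate. Donors release different amounts of phosphate from it, and that phosphate tends to lower alkaline phosphatase transcripts. Laboratories differ on this, so mineralization studies should check it against 3 mM sodium phosphate.

However, the effect needs a phosphate supplement, and your recipe contains none. Every donor receives the same basal phosphate, about 1 mM, with no large reservoir to hydrolyse. The ordinary interpretation stands.

1. Induce all six cultures as written.
2. Normalize each donor's transcript level to its own uninduced control.
3. Report a reproducible difference as stronger alkaline phosphatase induction under this treatment.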